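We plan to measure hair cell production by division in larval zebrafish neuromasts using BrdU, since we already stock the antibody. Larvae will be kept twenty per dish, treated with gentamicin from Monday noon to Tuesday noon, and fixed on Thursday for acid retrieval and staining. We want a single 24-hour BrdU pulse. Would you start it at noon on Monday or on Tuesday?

Best answer: Your second option leaves a whole day between provoking a response and watching for it. Tissues often react early and then settle, so a delayed reading understates what they did. Fly larvae offer an example: block fat export from the gut by inhibiting dynamin, and droplets build up in hours, yet are much reduced a day later, possibly because uptake also fails.

For you, the thing that may come and go is precursor S phase. Proliferation is highest roughly 12 to 21 hours after acute hair cell injury, which points to early Tuesday morning. Cells finished by noon would produce unlabelled hair cells, making regeneration look independent of division.

With EdU, starting after 24 hours of gentamicin can conceal the increase altogether, probably for that reason. I suspect the same of BrdU, since it also marks only DNA being synthesised. So start on Monday, with label and gentamicin together, and chase in plain medium from Tuesday to Thursday. In your first run, include a Tuesday pulse as a check, with BrdU-only siblings for both windows. Monday's pulse should give the larger excess over its controls.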